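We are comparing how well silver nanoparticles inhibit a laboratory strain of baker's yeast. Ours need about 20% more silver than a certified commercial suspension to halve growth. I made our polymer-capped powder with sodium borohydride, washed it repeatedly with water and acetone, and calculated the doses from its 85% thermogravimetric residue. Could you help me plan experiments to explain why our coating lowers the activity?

Verify your dose axis before investigating the coating. Your workup can leave sodium borate with the particles despite repeated washing, and heating does not remove it. You may have counted salt as silver, which could produce a gap of this order, although the amount carried over is poorly established.

Digest a weighed sample in nitric acid and measure its silver fraction, w, by atomic absorption. Multiply every dose of your powder by w/0.85 and refit the growth curve. Pursue the coating only if the difference remains beyond experimental uncertainty.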